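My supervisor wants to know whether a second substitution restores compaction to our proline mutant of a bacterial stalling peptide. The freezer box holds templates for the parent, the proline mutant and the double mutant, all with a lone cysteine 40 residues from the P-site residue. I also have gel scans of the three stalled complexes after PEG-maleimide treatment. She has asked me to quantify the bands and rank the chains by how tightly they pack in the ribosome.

A quick ranking would call the weakest labeller the most compact, and might give that title to the most extended chain. Residue 40 is probably outside the tunnel in all three. Exposed cysteines label only partly, up to a ceiling that can differ about twofold between constructs, and extended chains can have the lower ceiling. Inverting the ranking will not help, because compact chains can have low ceilings too.

What I need is the length of chain each ribosome hides. I will make cysteine versions at 20, 25, 30, 35, 40 and 45 in every background, label them identically, and calculate shifted/(shifted + unshifted) after background subtraction. If a series lacks a floor or a plateau, I will extend it. Then I will divide each series by its own plateau and note the interval where it passes one half.

Restored compaction would move the double mutant's boundary outward from the proline mutant's, towards the parent's. Even that would not show that stalling has recovered, so I will measure arrest separately.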